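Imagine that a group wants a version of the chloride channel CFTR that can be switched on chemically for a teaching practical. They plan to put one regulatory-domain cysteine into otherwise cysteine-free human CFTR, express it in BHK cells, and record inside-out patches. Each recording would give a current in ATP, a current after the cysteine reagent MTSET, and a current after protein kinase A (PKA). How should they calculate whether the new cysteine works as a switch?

Begin with what the amplifier measures, which is I = N × i × P + L. Here N is channel number, i is single-channel current, P is open probability and L is leak.

1. Subtract L. Currents before phosphorylation are tiny, so leftover leak badly distorts any ratio.

2. Record for over three minutes in 1 mM ATP and call the corrected current A. Apply 50 µM MTSET to a plateau, wash with ATP present, and call that current M. Add 75 nM PKA and call its plateau K.

3. Form R = M/A. Provided N stays constant, it cancels, leaving the fold change in i × P.

4. Notice that nothing in R identifies where the reagent acted. Write R = B × S, where B is the change that occurs without the new cysteine and S is the further factor associated with it. Reading R as the switch's effect assumes that B equals one.

5. Examine that assumption, which matters most. For human C832A-CFTR in inside-out HeLa patches, B is two to three, although labs do not all find the same. Native cysteines are the likely target, but another component of the patch could be responsible, so removing those cysteines does not guarantee that B equals one. A similar background in BHK patches would make a useless cysteine look like a modest switch.

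6. Measure B. Run the cysteine-free parent through step 2, using MTSET on some patches and vehicle on others. Its R with MTSET is B, so S = R(mutant)/R(parent).

7. Calculate M/K for both constructs too. This shows how much of the final activated current the reagent delivers, without dividing by a tiny baseline.

If MTSET does no more than vehicle to the parent, even a reproducible doubling in the mutant can count. In either case, adopt the switch only if S differs from one by clearly more than the variation between patches.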